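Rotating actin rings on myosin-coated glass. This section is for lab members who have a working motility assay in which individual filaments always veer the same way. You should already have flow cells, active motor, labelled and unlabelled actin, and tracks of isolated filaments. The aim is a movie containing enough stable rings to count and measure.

1. Set the actin density to about 15 filaments/µm². Heavier loading delays and suppresses rings, apparently by locking filaments into streams aligned with perfusion. Start from 2.4 µM filamentous actin plus tracer, and calculate labelled count ÷ area ÷ labelled fraction.

2. Use enough myosin for single-filament curvature to plateau, because filaments must turn out of the streams. At κ degrees/µm, expect rings roughly 115/κ µm across or larger.

3. Bind actin, wash, and only then supply ATP, since skipping this sequence encourages streaming. Omit methylcellulose, which can destabilise rings.

4. Image for 15–20 minutes at low light to limit bleaching. Count after ten minutes, as early rings may vanish. Allow 60–90 minutes for slow motors.

5. Verify that rings remain stationary and rotate as single filaments curve. If streams persist, reduce actin and review the wash, since longer recording only partly compensates. If filaments circle separately, increase actin.

6. Repeat the titration for new motors, filament lengths or additives, because the target rests on limited evidence.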